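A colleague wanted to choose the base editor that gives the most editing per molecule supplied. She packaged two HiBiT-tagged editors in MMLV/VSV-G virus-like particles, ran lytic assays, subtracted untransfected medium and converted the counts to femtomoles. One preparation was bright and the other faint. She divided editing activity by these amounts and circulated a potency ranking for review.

The ranking depends on a denominator that may be mostly background. These particles can luminesce in the lytic assay without a tag, which untransfected medium does not reveal. That would inflate the faint editor's amount and understate its potency. She should read about three independent, matched untagged preparations alongside hers, subtract buffer, and remove the untagged signal scaled by p30 within the linear range. Only a remainder exceeding three standard deviations of those controls should become femtomoles. Otherwise, the editor is undetected above particle background and its potency cannot be calculated.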